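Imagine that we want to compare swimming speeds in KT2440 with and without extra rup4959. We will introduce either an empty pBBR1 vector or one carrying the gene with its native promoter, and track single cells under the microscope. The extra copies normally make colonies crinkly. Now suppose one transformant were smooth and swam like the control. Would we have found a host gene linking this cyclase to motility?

Announcing a host mutant could mean crediting the chromosome for a dead cyclase gene. Remember, too, that some of these constructs are said to appear rearranged in P. putida after electroporation, though not after conjugation. So we deliver ours by triparental mating.

For that smooth clone, we sequence the plasmid, grow without antibiotic, confirm plasmid loss, and mate in a new copy. Then we read fifty or more exconjugants on selective LB after two days at 30°C, since siblings occasionally differ. If they stay smooth with intact plasmid, we track their swimming and start mapping.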